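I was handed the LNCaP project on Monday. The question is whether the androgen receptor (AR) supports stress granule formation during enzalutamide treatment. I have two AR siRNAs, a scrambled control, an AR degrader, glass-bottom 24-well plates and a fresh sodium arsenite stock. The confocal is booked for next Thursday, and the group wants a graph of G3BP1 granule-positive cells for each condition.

My biggest decision is the arsenite dose. The usual 500 µM would probably give me identical bars, because the knockdown effect disappears beyond about 100 µM. I want roughly 20 µM, which should induce granules only after enzalutamide has sensitized the cells.

Plate one will therefore hold scrambled-control cells, given 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. I'll pick the lowest dose where the combination clearly works and neither agent alone rises above background.

Thursday's plates will compare knockdown with scrambled under that combination, fixed at 30, 60 and 75 minutes. I expect a lag at 30 and 60 that fades by 75, so a single late endpoint would miss it. If I see that pattern, my caption will say "delayed assembly."

I'll use both siRNAs, since this window has only one line and one siRNA behind it. I'll also check that G3BP1, YTHDF3, YB-1 and CAPRIN1 hold steady. If the degrader removes AR protein but spares both its mRNA and assembly, the transcript becomes my likely contributor.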